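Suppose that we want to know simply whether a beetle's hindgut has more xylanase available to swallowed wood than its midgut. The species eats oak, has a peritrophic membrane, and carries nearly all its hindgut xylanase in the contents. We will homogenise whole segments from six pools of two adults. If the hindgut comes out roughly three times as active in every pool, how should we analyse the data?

Whole segments combine the food space with the tissue around it, so enzyme lying outside that space is credited to it. In a beetle midgut, the wall can supply most of the reading. To produce a false winner, however, this surplus must be on the winning side.

Here the hindgut figure is already almost wholly luminal. The midgut figure may well be inflated, but removing its wall could only lower it and widen the gap. Separating contents from wall would leave the answer unchanged.

Analyse the whole-segment values as usual. Express activity per gram of pooled body mass, add the anterior and posterior hindgut, and compare that sum with the midgut in a paired test, with the six pools as replicates. Report the ratio as a whole-segment ratio. A consistent lead supports the conclusion that the hindgut offers the wood more xylanase.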